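Can filter paper hide an enzyme's activity? A plant enzyme that splices sugar chains performs poorly on paper compared with soluble substrates, probably because it becomes stranded on the fibres. Adding albumin at percent levels improves both its activity there and the amount that can be washed out. The broader warning is that ordinary fibres can take proteins out of circulation.

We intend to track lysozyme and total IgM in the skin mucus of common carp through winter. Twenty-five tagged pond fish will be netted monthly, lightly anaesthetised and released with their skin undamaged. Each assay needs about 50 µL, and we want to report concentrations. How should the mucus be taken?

Blotting is the natural choice, but it exposes a little protein to a lot of surface, from which some may never return. The cases line up as follows.

- The blotting material corresponds to the paper.
- Lysozyme and IgM correspond to the stranded enzyme.
- Low concentrations correspond to low activity, and could be mistaken for poor winter defences.

For carp this is a suspicion, and albumin blocking is untested as a cure.

In Atlantic salmon mucus, losses are selective: medical wipes preserve specific IgM but lose complement C5, gauze reverses that pattern, and cotton loses both. Sticking to one absorbent therefore guarantees little, and the salmon preferences may not transfer. Scrape spare carp, and divide each sample into 300 µL lots, one per candidate plus a no-absorbent control. Spin all in 0.45 µm filter tubes for ten minutes at 13,000 × g and 4°C. Measure both proteins, and select for each a material that stays near its control. Share one material only if it passes for both.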